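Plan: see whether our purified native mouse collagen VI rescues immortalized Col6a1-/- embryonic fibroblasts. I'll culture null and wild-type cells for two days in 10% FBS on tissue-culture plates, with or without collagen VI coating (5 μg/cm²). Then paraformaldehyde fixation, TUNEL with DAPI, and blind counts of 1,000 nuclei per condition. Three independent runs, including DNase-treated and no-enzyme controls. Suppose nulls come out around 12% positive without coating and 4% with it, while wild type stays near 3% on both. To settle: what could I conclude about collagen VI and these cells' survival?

My first thought is that TUNEL on a fixed plate counts only the cells that stay attached. Could the coating lower the score just by letting dying cells wash away? It would have to shed roughly two thirds of the positive null cells while leaving the wild-type score unchanged. Collagen VI is adhesive, so I would expect greater losses from uncoated plastic, which would make me underestimate the rescue.

I also wonder whether any adhesive coating would help. In 10% serum, the uncoated plastic already carries vitronectin and some fibronectin, so these cells are hardly starved of attachment. That makes a purely generic effect less likely, although wild type at 3% has little room to improve and cannot settle the point. I would need a collagen I or fibronectin comparison only to claim that the protection is unique to collagen VI.

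With the staining controls behaving and the three runs agreeing, I would conclude that the null line has more TUNEL-positive death, consistent with apoptosis, and that supplied collagen VI brings it almost to the wild-type level, shrinking the gap from nine points to one. Because the rescue occurs within one line, immortalization history cannot explain it. Extracellular collagen VI supports these cells' survival under these conditions.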